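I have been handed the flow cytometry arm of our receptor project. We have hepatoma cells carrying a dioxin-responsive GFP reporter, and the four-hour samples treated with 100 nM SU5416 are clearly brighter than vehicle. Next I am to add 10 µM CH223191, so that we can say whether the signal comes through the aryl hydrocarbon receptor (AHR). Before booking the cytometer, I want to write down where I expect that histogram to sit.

I should expect it near SU5416 alone. The hundredfold excess is tempting, but SU5416 is potent and largely escapes CH223191 in short hepatoma reporter assays while still requiring AHR. Reading fluorescence should not change that, so bright cells will not prove independence. The evidence is narrow and other labs' results are mixed, so I will check our line by titrating each compound against the other, with 1 nM TCDD as my control for blockade. To settle dependence, I will compare AHR-deficient cells with receptor-restored ones, expecting induction only in the latter.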